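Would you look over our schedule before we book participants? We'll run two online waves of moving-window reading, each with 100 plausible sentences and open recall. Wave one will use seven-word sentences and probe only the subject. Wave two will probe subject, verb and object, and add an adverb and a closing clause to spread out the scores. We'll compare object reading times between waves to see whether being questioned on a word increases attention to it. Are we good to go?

You are carrying a baseline over to a task of a different size. That works only if the shared portion is handled the same way whatever accompanies it, and people choosing their own speed may retune it everywhere once there is more to get through. In reading, the visible mask might be the cue, but that is conjecture so far.

Wave two has both the broader questions and the longer sentences. Probing the object should hold readers on it somewhat longer, since words that are never probed accelerate most. But length pushes the other way, and much harder. You would probably find faster objects in wave two, and infer that questioning people about a word makes them skim it.

Hold off booking. Extending sentences can speed the original words by about 25%, as a first estimate, even though most of the new material comes later and recall is more demanding. No region can be assumed exempt.

Use the long sentences under both probe schemes, with 100 trials each, and preferably randomise people between the schemes in a single wave. If you also want the short sentences, cross length with probe scheme in four randomised groups, and assess the effect of probing within each length.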